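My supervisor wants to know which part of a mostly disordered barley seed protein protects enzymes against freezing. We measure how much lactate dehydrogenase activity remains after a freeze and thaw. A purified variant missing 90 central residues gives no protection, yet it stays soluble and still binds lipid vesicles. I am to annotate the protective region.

An intact segment can stop working when a long stretch beside it is removed, even though other functions persist. So vesicle binding doesn't tell me that protection resides in the center. I'll scan the center and both flanks with back-to-back 10-residue deletions and try fragments without the center. Should only a flank prove necessary, and also protect by itself, I'll annotate that flank. Before annotating any short required stretch, I'll swap in unrelated sequences of matching length. If the enzyme is protected again, I'll call it a probable spacer for freeze protection.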